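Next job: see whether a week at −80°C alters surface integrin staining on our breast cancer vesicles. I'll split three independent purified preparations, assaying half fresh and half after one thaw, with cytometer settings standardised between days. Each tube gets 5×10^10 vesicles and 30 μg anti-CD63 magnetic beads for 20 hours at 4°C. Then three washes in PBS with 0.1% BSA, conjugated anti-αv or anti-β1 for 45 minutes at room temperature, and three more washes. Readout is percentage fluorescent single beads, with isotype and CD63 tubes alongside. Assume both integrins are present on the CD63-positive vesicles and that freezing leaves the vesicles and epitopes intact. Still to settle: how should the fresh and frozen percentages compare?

Let's follow the vesicles from the split. The fresh half goes straight to capture, while the frozen half could leave some material on the tube wall or form aggregates on thawing. Either would reduce the number available to bind. But we're offering 5×10^10 vesicles to roughly 10^6 to 10^7 beads, depending on bead size, which is thousands or more per bead. We'd need a severe loss to leave many beads below threshold, and one thaw of intact vesicles is unlikely to cause that.

During capture, CD63-negative vesicles and any excess stay in the supernatant, and the washes remove whatever is loosely held. Both halves undergo the same selection, and we've assumed that the captured population carries both integrins. Lost beads reduce our event count, and clumped beads fall outside the singlet gate, but neither should appreciably shift the positive fraction.

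Next we add antibody, which could stick to the beads instead of to integrin. Could that, or vesicle autofluorescence, give us a false match? The background would have to rival the specific staining. BSA and washing limit sticking, vesicles autofluoresce very weakly, and our isotype tube contains the same beads and vesicles, so it would reveal either effect. Neither is a likely explanation for a clear shift above isotype.

Finally, the cytometer turns the summed fluorescence of many vesicles into a yes or no for each bead. Here we leave brightness behind: a strongly stained bead could lose half its signal and still count as positive. That doesn't alter our prediction with intact epitopes, though it limits how small a change we could exclude.

So we should see essentially the same percentages fresh and frozen for both αv and β1, well above isotype and quite possibly near the ceiling. We can go ahead, also taking median fluorescence from the same files to check for partial loss.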